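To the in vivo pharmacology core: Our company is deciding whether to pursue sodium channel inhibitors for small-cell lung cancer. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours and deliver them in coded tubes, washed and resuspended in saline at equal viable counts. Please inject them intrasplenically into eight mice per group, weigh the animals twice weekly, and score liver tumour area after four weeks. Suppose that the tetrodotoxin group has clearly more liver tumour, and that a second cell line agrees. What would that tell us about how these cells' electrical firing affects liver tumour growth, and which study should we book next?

We would be tempted to reason that blocking firing gave more tumour, so firing must restrain growth. But we should follow what the cells actually experience. Tetrodotoxin block is reversible, the cells are washed, and the mice receive no drug. The channels should therefore be available for essentially all four weeks, and whatever differs between the groups is an aftereffect of one day in culture.

We can set aside the duller explanations fairly quickly. Equal viable counts argue against unequal doses, coded tubes limit biased handling, and washing makes a toxin effect on the host implausible. A clear difference repeated in a second line makes chance or a clonal quirk unlikely. That agreement does not help with the washout, however, because both lines go through it.

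What might a day of silence leave behind? Excitable cells can compensate by increasing sodium current or otherwise raising their excitability, then fire more than controls on release. Our treated cells might thus reach the liver hyperactive, and extra tumour would mean that firing helps it. Alternatively, a lasting quiet state might favour growth, or pretreatment might simply improve survival during injection and seeding. These have very different implications for an inhibitor, and final tumour area cannot separate them. Nothing here measures firing after washout, so rebound remains an unproven risk.

We therefore need suppression that starts after seeding and continues while tumours grow. Systemic tetrodotoxin is too toxic for dependable sustained block, whereas an inducible potassium channel such as Kir2.1 confines silencing to the tumour cells.

We could be fairly sure that pretreatment followed by washout increases liver tumour burden, but could not say whether firing helps or hinders growth, because rebound risks reversing the interpretation. Let's book sustained, inducible Kir2.1 silencing begun after liver engraftment, before deciding on the programme. We should give the same inducer to controls carrying a nonconducting channel, and confirm in fresh tumour slices that firing stays suppressed.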